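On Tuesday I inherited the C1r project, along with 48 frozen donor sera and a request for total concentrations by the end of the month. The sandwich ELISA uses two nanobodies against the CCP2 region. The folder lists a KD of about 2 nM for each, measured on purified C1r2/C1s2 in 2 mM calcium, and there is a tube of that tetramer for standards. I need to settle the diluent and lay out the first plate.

My instinct is to copy the binding buffer, but its calcium would preserve C1, which holds nearly all the C1r in serum. Those KDs describe single nanobodies without C1q present. In the full complex my epitopes are probably covered, so I could get almost no signal. Would 1:100 pull it apart? An equilibrium estimate might say so, but detection can fail there even without added calcium. I need to chelate.

I'll make PBS with 0.05% Tween-20, 0.5% BSA and 5 mM EDTA, and use it for the initial 1:100, all further dilutions and the standards. Tetramer mass times 0.52 gives me C1r mass. Capture will run for two hours at 37 °C.

Support for this comes from just one pair and doesn't establish full recovery, so plate one is for checking. I'll load serum and purified C1r with and without EDTA, expecting only serum to gain. I also want corrected dilutions to agree and extra EDTA to add nothing. A recovered spike won't satisfy me, since the donor's own C1r could remain hidden.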